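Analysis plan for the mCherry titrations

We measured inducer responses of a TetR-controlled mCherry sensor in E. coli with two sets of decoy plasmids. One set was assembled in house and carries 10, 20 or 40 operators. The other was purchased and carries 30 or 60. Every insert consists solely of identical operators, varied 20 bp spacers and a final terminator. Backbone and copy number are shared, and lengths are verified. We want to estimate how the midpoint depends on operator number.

We will analyze both sets as one series. Equal counts can mislead when some operators sit inside intact promoters, where they sequester TetR less effectively than bare ones. All our inserts are promoter-free and equally spaced, so site count is the appropriate predictor and needs no adjustment.

We will multiply operators per plasmid by copy number, fit each titration with a Hill function plus baseline, and plot midpoint, leak and fold induction against sites per cell. Empty backbone will define zero sites. Nearly flat curves will receive no midpoint estimate.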